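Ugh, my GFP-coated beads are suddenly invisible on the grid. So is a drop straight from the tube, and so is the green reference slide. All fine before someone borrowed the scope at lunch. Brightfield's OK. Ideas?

Your beads are almost certainly fine. A dark reference slide with working brightfield points to the fluorescence light path, and my bet is that the borrower left a shutter closed, moved the filter turret or switched the lamp off.

Put the reference slide on, focus in brightfield at 10x, turn off the transmitted light and select GFP. Open the fluorescence shutter and look from the side for blue light on the slide, or on a scrap of white paper, without looking into the beam.

If there's no light, check that the source is on and its intensity is above zero, and that both the manual and software shutters are open. Then check that the cube is clicked into place, the neutral density filters are out, the fluorescence diaphragms are open and the light guide is seated. If a mercury lamp has just been switched off, let it cool for about 30 minutes before restarting. If the light is there but isn't blue, the wrong cube or LED is selected, so switch to GFP/FITC with excitation around 470 to 490 nm.

If the light is blue and the slide glows green, the problem is on the detection side. Look through the eyepieces. Green there means you should check the camera port selector, any emission wheel, the exposure and the display scaling, although the port is fine if brightfield reaches that camera. Darkness there suggests a wrong emission filter or a slider left partway in.

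The quickest shortcut may be asking the borrower what they changed, especially whether they removed a cube. You can also reload the settings from one of this morning's images, or restart the controller and software if motorised parts aren't responding. If the source still won't light, call whoever looks after the scope, as it may need a bulb or have a tripped interlock. Get the reference slide looking normal before returning to your grid, so you don't bleach the beads while hunting.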